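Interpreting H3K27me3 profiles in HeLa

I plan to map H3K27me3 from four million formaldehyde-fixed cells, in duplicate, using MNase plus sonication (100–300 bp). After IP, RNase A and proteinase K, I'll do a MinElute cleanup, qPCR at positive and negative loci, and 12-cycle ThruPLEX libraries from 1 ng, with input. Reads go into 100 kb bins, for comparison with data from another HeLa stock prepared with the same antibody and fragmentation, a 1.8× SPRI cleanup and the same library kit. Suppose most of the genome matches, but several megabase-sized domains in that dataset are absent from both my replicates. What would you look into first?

ChIP coverage reflects both how much of a sequence is present and how much carries the mark. MinElute and 1.8× SPRI both recover nucleosome-sized DNA well, and their small differences in size selection could not plausibly erase particular megabase domains while sparing everything else.

I would look first at differences between the HeLa stocks, which diverge in both karyotype and chromatin state. Compare the two inputs across those regions. If coverage differs, deletions or copy-number changes may explain the signal, so compare IP-to-input ratios. If the domains remain absent after that correction, your stock most likely lacks H3K27me3 there. Confirm this by ChIP-qPCR on both stocks side by side.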